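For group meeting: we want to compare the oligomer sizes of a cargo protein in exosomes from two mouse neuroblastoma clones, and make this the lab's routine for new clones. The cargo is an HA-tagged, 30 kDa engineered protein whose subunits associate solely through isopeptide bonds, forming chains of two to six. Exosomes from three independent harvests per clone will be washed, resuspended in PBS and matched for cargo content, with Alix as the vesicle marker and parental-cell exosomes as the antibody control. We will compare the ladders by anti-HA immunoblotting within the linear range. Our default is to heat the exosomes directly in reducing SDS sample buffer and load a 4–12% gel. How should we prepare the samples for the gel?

Your preparation needs to release all the cargo while leaving the chains the length they were in the exosomes. Heating in reducing SDS would destroy oligomers held together by noncovalent contacts or disulfides, but yours are joined solely by isopeptide bonds. These are amides, and they withstand SDS, reductant and a few minutes of heating much as the backbone does. Milder conditions would preserve nothing extra, and could leave partly folded chains that migrate unpredictably.

Could the chains change after lysis? In a mild detergent, unreacted subunits might keep joining, or released proteases might cut them. Going straight into hot SDS unfolds the proteins responsible within seconds to a minute or so, which leaves less opportunity than a separate extraction would. Opening the vesicles also greatly dilutes their contents, slowing any further joining.

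The next question is whether the vesicles could overwhelm the buffer. A 20 µL sample at 2% SDS contains 400 µg of detergent. Even 10 µg of exosomal protein binds only about 14 µg, and a similar mass of lipid would leave SDS in large excess. The salt in PBS is also tolerable at these volumes, so there is no reason to precipitate or delipidate, either of which could lose some species selectively.

Chains of two to six subunits should run at roughly 60–180 kDa, with any monomer at 30 kDa, and a 4–12% gel separates that range well. Isopeptide-linked chains may run somewhat off their nominal masses, but the rungs should remain countable. Longer chains carry more HA tags and may transfer less efficiently, so band intensity is not a direct count of molecules. Those biases apply to both clones, however, and matched cargo within the linear range keeps the comparison fair. Your parental exosomes will reveal unrelated bands.

Keep your default as the lab routine: heat the washed exosomes directly in reducing SDS sample buffer, for about five minutes at 95°C, and load the 4–12% gel.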